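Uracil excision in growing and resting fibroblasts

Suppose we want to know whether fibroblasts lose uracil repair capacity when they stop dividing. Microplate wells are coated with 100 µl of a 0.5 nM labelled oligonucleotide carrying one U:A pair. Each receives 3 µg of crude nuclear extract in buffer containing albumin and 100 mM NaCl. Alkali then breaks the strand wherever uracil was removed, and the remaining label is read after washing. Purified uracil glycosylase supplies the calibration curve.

This reaction needs one more ingredient. Add 1 µg/ml herring sperm DNA to every sample and standard. Without competitor DNA, expect weak excision that declines further above roughly 0.5 µg of extract per well. The likely cause is that other nuclear proteins cover the scarce substrate, and salt and albumin cannot be trusted to stop them. The standards lack these proteins, so calibration can look perfect while both cultures appear inactive.

Fit the standards' retained signal to y = A·exp(−Bx) + C, and obtain sample activity from x = −ln[(y − C)/A]/B, avoiding the plateau. Dilute each extract serially and compare the cultures only where activity is proportional to protein. Lesion-free DNA should stay intact, and uracil glycosylase inhibitor should remove most activity if UNG dominates.

The threshold is approximate and the interfering proteins are unidentified, so check your own wells. Incubate some with extract, then add excess purified glycosylase before the alkali. If they show less cleavage than wells given the enzyme alone, some substrate is probably still covered, and the competitor needs titrating.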